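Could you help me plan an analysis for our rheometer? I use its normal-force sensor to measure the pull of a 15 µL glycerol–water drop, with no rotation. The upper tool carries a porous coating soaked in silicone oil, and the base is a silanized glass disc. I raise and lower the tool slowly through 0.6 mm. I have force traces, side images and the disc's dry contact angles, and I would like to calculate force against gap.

In data from such a pair of surfaces, the solid's contact angle can cease to be that of the dry material. Oil cloaks the drop and reaches the glass, where it may form a pinning ridge instead of a slippery film. The angle range then roughly doubles and loses its plateaus, so both dry angles and a lubricated boundary would mislead you.

1. Inflate and deflate a sessile drop on the disc before and after oil reaches it. A wider range points to ridge pinning. Estimate the oil's own angle on the disc too, since a finite angle means partial wetting.

2. Most importantly, extract angle and radius separately at each end. Expect the coated tool to do nearly all the sliding at a steady angle. On the disc, the radius should barely change, while the angle falls on stretching and recovers on compression.

3. Dye the oil to confirm transfer, because the ridge may be invisible.

4. Measure the tension γ of an oil-cloaked pendant drop. It can be about a quarter below the clean value.

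5. Calculate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), taking the contact radius R, apparent angle θ and signed principal curvature radii at the same plate. Compare this with your sensor. Keep the orientation fixed, as having the infused surface on top tends to increase force hysteresis.

6. If you simulate, put small ridges at both plates. At every gap, solve γ cos θ = γog cos θog − γod cos θod for θod. Here og means oil–gas and od means oil–drop, with both angles measured through the oil. Setting both to zero would assume complete lubrication.

The ridge is inferred rather than directly imaged, and the evidence covers one coating, liquid and oil at slow speeds. A simulation fed with measured angles cannot independently confirm it, so do the controls.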